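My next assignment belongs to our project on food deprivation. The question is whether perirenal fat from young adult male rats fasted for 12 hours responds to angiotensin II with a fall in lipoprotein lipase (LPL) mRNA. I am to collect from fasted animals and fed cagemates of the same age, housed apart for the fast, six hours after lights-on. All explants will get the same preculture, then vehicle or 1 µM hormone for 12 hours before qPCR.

Fasting misleads when someone wants to know whether this hormone works at all. A 12-hour fast removes the suppression, as does collecting at lights-on or mid-dark, whereas fed fat taken six or twelve hours after lights-on responds. Here, though, fasted fat is the subject, and feeding those rats would defeat the purpose. The fed six-hour group is already there to show that the assay works. If it responds and the fasted group doesn't, that is a real answer. I'll fast the animals as planned and compare suppression directly between groups.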